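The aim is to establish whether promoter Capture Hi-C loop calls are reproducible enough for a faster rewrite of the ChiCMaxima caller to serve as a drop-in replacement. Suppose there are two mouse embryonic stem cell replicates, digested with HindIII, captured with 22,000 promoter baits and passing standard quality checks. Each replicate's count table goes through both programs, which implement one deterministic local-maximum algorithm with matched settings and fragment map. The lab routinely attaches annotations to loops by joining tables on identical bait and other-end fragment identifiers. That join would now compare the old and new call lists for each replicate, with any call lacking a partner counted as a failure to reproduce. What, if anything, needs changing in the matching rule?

My first concern is that exact fragment matching is harsh for Capture Hi-C. HindIII fragments average about 4 kilobases, counts per fragment are noisy, and a local maximum can easily move a fragment or two between biological replicates, though not all labs' results agree on this. Comparing replicates would therefore call for some distance tolerance.

But that is not the comparison here. Each count table goes through both programs, and old is compared with new within that replicate. The sampling noise is identical on both sides. With one deterministic algorithm, matched settings and the same fragment map, the expected displacement is zero. Library quality and depth affect which loops are called, but should affect both programs equally.

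Could a sensible rewrite still differ? Sparse integer counts can produce ties, and smoothing arithmetic done in a different order can change the last few digits. Double-precision rounding is around one part in 10^16 per operation, so it should matter only at effective ties or right on a threshold. Across 22,000 baits with hundreds of fragments each, there are millions of positions, and some such cases may occur. Handling of window edges could differ too.

Would I want those differences forgiven? The lab attaches annotations by identical identifiers, so a call shifted by one fragment would lose its annotation or acquire another. That is a real failure for a drop-in replacement. A tolerance window would also hide an off-by-one indexing error, which is just the kind of bug a rewrite can introduce.

Next I consider whether the join itself could mislead. The shared fragment map gives the identifiers the same meaning, and a bait plus an other end specifies a call. Bait-to-bait contacts can appear in both orientations, but the same algorithm should report the same ones. Extra calls could escape a one-way comparison, but the rule counts any call without a partner, which covers both losses and additions.

Nothing in the matching rule needs changing. I would use the exact join on bait and other-end identifiers within each replicate, counting every unmatched call as a failure to reproduce.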